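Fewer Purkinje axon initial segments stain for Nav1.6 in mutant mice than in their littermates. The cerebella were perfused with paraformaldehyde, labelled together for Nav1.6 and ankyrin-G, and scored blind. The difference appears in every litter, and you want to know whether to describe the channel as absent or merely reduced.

Claim neither until you restain. Paraformaldehyde or a weak antibody can hide Nav1.6 unequally between genotypes, and the whole deficit can vanish with better detection.

Perfuse new mice with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and postfix overnight. Glyoxal's separate contribution is unknown, so also pilot antibodies until nearly all control segments stain. Find segments by the surrounding Kv1.2-positive pinceau, because ankyrin-G crowds the granule layer. Confirm that both genotypes have pinceaux, then calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments per mouse.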